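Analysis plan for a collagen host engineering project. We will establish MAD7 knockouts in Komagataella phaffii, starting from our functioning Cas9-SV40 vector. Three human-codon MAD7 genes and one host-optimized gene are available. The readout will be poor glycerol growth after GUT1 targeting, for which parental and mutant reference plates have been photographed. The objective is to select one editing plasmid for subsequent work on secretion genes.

Disruption frequency reflects the nuclear localization signal and the coding sequence jointly. Comparing genes only with the inherited SV40 signal could make all look poor, because the host's Set7 signal can improve human-codon MAD7 roughly tenfold or more.

We will therefore pair each gene with each C-terminal signal, giving eight constructs with an identical promoter and guide. For each, we will score 60 random transformants and report the disrupted fraction with a binomial confidence interval.

The primary contrast will be Set7 versus SV40 within each gene. We expect Set7 to lead among human-codon genes, but prior evidence is thin, so we will repeat transformations independently. We will not pool genes, because the ranking can reverse.

Transformants per microgram will be reported alongside. Host optimization can depress both yield and editing, although low yield alone will not establish toxicity.

The combination with the highest reproducible disruption and workable yield will advance to the secretion genes. Adoption will require sequence-confirmed frameshifts there, with at least two guides tried per target.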